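Dear Mira,

A polymerase screen is meant to find the enzymes that make the most RNA. Run in the slightly alkaline buffer devised for the established enzyme, it can throw away newcomers that would thrive in slightly acidic conditions.

Similarly, lung cells made from stem cells are judged against cells taken from lungs. Give both the supporting fibroblasts that the latter require, and the former start losing their identity. Each time, one contender's preferences have become everyone's test.

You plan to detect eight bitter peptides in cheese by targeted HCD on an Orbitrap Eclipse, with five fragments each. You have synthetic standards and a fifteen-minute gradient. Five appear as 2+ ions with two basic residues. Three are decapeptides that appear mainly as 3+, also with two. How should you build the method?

Your established contender is the tryptic peptide, which the default collision energy, NCE 30, serves well. I suspect that your 3+ ions would suffer there and seem undetectable, probably because an unheld proton lets them break very readily. Unlike the cells, they can be tried across a whole range within minutes.

Count Arg, Lys and His, ignoring the N-terminal amine. In HLA peptides, a charge above that count can put the optimum in the mid-teens, around ten below the next charge down, and demanding five fragments doesn't lift it back. Your system needs its own measurement, so infuse the standards, sweep each charge state from 4 to 42 in steps of 2, and keep the energy where the fifth strongest fragment peaks.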